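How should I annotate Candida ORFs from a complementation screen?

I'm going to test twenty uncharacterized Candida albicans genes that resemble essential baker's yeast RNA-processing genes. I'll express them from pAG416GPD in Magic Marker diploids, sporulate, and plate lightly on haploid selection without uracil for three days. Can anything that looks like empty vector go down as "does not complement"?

Not yet. Those plates can overlook about a third of true rescues, including partial ones and even rescue by the native gene. Experience differs among labs, so test a few negatives by both plating and tetrad dissection of ordinary heterozygotes, with empty-vector and native-gene controls. Keep dissection plates about a week. A tiny colony or third survivor counts if G418 resistance shows the deletion and failure on 5-FOA shows plasmid dependence. Dissect every negative before annotating it, unless your plating matches the tetrads and its native controls pass.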